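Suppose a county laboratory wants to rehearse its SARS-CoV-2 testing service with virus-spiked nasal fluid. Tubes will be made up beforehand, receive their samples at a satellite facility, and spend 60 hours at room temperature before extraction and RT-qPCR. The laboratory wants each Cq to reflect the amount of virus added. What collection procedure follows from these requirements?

A Cq reflects how many amplifiable RNA copies reach the reaction, with each halving adding about one cycle. The liquid must therefore carry the RNA through the wait.

Proteinase K water meets that requirement: SARS-CoV-2 RNA in spiked nasal fluid holds steady in it for three days at room temperature when recovered with the QIAamp Viral RNA kit. The enzyme may digest nasal RNases, or intact virions and dilution may suffice.

Next, the tube should stay shut until heated. Adding enzyme on receipt breaks that requirement, so it must precede the sample. This is feasible because dilute proteinase K stays active in water for over two weeks, although RNA preservation with aged solution remains unsettled.

Finally, digestion needs warmth and inactivation needs more heat. Thirty minutes at 37°C followed by thirty at 75°C removes detectable infectivity from cultured virus. Nasal samples still require infectious handling pending local confirmation.

So prefill with 1 mL of 0.4 mg/mL proteinase K in water, apply both incubations to closed tubes under containment at 60 hours, and extract 140 μL into 40 μL.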